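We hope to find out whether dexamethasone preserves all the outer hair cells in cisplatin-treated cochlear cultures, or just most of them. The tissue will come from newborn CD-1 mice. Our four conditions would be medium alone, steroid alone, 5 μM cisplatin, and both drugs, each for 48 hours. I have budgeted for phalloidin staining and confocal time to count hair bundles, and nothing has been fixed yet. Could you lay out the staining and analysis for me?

Add a cell body stain to your budget, because it decides whether you can tell "all" from "most." In newborn CD-1 cochlear explants, your cisplatin exposure leaves somewhat under one outer hair cell in ten with a surface bundle but no detectable body attached. Phalloidin counts include those remnants, so a full-looking array of bundles does not establish a full set of cells.

Here is how I would proceed.

1. Fix and permeabilize all four groups in the same way.
2. Label the bodies with rabbit anti-myosin VIIa at 1:1000, followed by Alexa Fluor 488 anti-rabbit antibody at 1:500.
3. Label the bundles with either TRITC phalloidin at 1:1000 or Texas red X phalloidin at 1:200. Include a nuclear dye.
4. Choose a fixed counting length and matched cochlear positions before looking at the results. Collect stacks from the bundles down to the supporting cell layer.
5. Follow each bundle downward, and count a cell only when it has both bundle and body. This is the step that matters most. Apply it to the controls too, and tally the bodiless bundles separately.
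6. If an apparently bodiless bundle has a healthy nucleus beneath it, above the supporting cells, try a second body marker before calling that cell lost.
7. Express each group's count as a percentage of the medium-only count, with a confidence interval based on independent cultures.

Don't replace the staining with a standard deduction, since your steroid and control groups need not share the cisplatin rate. Report the outcome as cells retaining both structures, because its advantage as a measure of true survival has yet to be shown.

Decide beforehand how small a shortfall you would accept as complete preservation. Make that claim only if the combined-drug group's bundle-and-body count, with its interval, stays within that margin.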